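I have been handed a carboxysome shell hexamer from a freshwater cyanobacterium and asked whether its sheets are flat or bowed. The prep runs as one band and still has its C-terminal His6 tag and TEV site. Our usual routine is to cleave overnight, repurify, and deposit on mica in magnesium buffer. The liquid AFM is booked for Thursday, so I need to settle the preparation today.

I should skip the cleavage. Mica is negative, and a flexible cationic tag can hold the sheet just above it, probably leaving room to bend. Without the tag I might get no adsorption, and forcing it with magnesium and extra protein could give flat sheets that hide any bowing. I will deposit 50–100 ng of tagged protein in MES at pH 6.5, where histidines gain charge, without divalent cations. Then I will take cross-sections through isolated islands. Any curvature will describe the protein on mica, not necessarily in cells.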